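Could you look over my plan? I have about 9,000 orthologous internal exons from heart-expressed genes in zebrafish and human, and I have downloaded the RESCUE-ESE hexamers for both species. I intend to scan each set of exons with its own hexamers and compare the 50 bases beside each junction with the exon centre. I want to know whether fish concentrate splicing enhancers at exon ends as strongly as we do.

Test both lists first. Most zebrafish hexamers are C-rich and A-poor, and favour amino acids avoided near junctions, although fish junction trends resemble ours. They could make enrichment look weak or reversed.

Compare each list's base composition with verified enhancers, which are often A-rich. Then regress each amino acid's frequency on distance from the junction, and rank-correlate the slopes with its codons' overrepresentation in the list. Expect a negative correlation. If only the fish list fails while the species' slopes agree, scan both species with the shared hexamers and with the human list, retesting each first, since neither is proven in fish.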